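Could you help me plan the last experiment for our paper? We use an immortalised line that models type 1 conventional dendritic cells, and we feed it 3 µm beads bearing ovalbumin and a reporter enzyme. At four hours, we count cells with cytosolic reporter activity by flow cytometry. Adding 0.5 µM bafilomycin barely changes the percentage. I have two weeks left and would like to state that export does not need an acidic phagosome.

First, find out whether your treated phagosomes still acidify. Bafilomycin can leave a small pH drop that may suffice for export. This is not seen consistently across laboratories, so your own measurement must decide.

In week one, sample cells carrying matched pHrodo-ovalbumin beads across all four hours. Stain external beads on ice, gate them out, and acquire live, cold cells immediately. Include untreated cells, since your line may acidify even though its primary counterparts stay near neutral. Calculate (treated signal − initial signal)/(vehicle signal − initial signal) to estimate the remaining response. Also find the minimum ammonium chloride concentration that holds the signal flat, and check that it spares your reporter.

In week two, measure export with vehicle, bafilomycin and continuously present base. Titrate the enzyme at constant total protein and compare single-bead cells, because halving cargo may shift the percentage only a few points.

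Make your statement, within that sensitivity, only if export survives both drugs with verified neutralisation. Otherwise, say that strong acidification appears unnecessary. Inhibition by the base alone cannot prove a pH requirement, as it also disturbs trafficking.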